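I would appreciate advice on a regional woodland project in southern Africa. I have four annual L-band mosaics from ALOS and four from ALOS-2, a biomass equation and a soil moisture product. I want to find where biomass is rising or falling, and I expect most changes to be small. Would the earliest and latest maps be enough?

Use all eight. A single difference can show subtle stripes along orbital paths, and the sensors can disagree by roughly a quarter in power over unchanged trees. Either could swamp small changes. Experience with these data is that moisture explains the sensor disagreement incompletely.

Start by matching the sensors over stable woodland on gentle, non-wetland ground, setting some sites aside for validation.

Then calculate yearly percentage change in power for every early–late combination. In overlapping windows, divide each result by days between acquisitions. Flag a segment when either quartile of change, or its share of wooded pixels above the overall median, lies in the outer tenth at either end for that window. Discard areas from a combination when most windows flag them.

Weight each year's backscatter and date by its remaining combinations, convert both composites to biomass, and divide their difference by the elapsed time.

This is a serviceable default, with no demonstrated advantage over simple means or moisture correction, so test both alongside it. Report the map that best removes path edges, retains clearings and holds your validation sites steady.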